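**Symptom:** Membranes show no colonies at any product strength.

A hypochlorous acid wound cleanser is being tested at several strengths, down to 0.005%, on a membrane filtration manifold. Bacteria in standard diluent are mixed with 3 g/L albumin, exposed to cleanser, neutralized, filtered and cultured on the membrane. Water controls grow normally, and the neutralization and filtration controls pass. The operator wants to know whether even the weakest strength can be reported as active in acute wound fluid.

**Likely cause:** The mixture consumes too little chlorine. Exudate carries protein breakdown products that appear to react more readily than intact albumin. A rinse near 0.005% can leave blank membranes under clean conditions yet be inactive in acute exudate. Passing controls cannot reveal this.

Do not fix it by matching exudate's protein with the albumin and erythrocyte load. That can suppress killing which exudate would allow.

**Remedy:**

1. Put peptides into the inoculum, as this is the essential correction. Replace the diluent, which has only 1 g/L peptone, with sterile pH 7.2 broth containing, per liter, 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride.
2. Combine 0.5 mL of this suspension with 0.5 mL of 3 g/L bovine serum albumin, omitting red cells. Leave it for two minutes.
3. Add 4 mL of cleanser, bringing peptone to 2 g/L and albumin to 0.3 g/L.
4. Neutralize portions after 1, 5 and 15 minutes, since killing may merely be slower. Filter several dilutions to obtain countable membranes.
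5. Process standard clean and dirty mixtures in the same session to see how strongly load affects each strength.

**Verification:** The recipe has had little validation, so compare it with human exudate if possible. Pool, centrifuge and sterile-filter the fluid, keeping acute and chronic material apart and noting any dilution at collection. Use 0.5 mL in place of albumin, with the bacteria back in standard diluent.

Choose a strength that kills partially. For each pair, plot artificial-load log reduction minus exudate log reduction against their average. Give the mean difference, its confidence interval, and agreement limits of mean ± 1.96 standard deviations. Positive bias means the substitute flatters the cleanser, and a broad interval including zero leaves agreement unsettled.

**Reporting:** Describe the results as approximating equally diluted acute exudate. They may understate killing in diluted chronic exudate, and they do not establish performance in undiluted fluid, bleeding wounds or biofilms.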